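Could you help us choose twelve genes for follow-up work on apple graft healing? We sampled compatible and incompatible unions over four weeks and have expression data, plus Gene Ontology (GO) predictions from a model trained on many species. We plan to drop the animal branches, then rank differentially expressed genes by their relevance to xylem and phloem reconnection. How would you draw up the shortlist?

Your interest in vascular reconnection is what matters here. Regulation of vasculature development is used for plant genes, although the process it regulates has been restricted to vertebrates. Dropping animal branches with their regulators could hide your best candidates.

Fix the labels before ranking. Take every term with experimental support in any green plant, add plant-exclusive terms, and add their ancestors, tracking where each came from. Inspect taxon conflicts one at a time. Retain real plant processes, discard annotations that look computational despite manual codes, and regenerate the ancestors. Circulatory system development may slip in through valid terms. Hiding it from reports while keeping it in the graph is reasonable, though untested.

Convert predictions outside this set to their most specific allowed ancestors along all upward paths, keeping the originals. Confirm that curated vascular annotations survived, explain any other losses, and check for valid terms left out.

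Now rank the vascular candidates by the expression difference between union types. Converted labels are tentative, so seek independent support before they decide any of your twelve places.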